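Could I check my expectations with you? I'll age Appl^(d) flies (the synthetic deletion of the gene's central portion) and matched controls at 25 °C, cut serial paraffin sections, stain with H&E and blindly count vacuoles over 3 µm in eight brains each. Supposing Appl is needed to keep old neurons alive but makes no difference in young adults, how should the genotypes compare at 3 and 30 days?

A gene needed only to maintain old neurons should produce a difference that emerges with age. Vacuoles are a reasonable readout because degeneration in the fly brain leaves holes that persist in paraffin sections, and a 3 µm threshold excludes much fine texture.

One possible complication is that a synthetic deletion could disturb neighbouring genes. To change the interpretation, it would have to impair another gene that itself protects the ageing brain. Appl^(d) removes the central portion of Appl and is viable, which argues against substantial loss of essential neighbours such as vnd. A subtle neighbouring effect remains possible, but there is no particular reason to expect one, and additional damage would not remove the predicted difference. Rescue with an Appl transgene would strengthen attribution without being necessary for this comparison.

Selective survival could also narrow the gap if the worst affected mutants died before sampling. Hiding it would require heavy mortality closely tied to brain damage. Even with a shortened mutant lifespan, some understatement at 30 days is more likely than disappearance, and recording deaths will show how much selection occurred.

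Under the stated assumption, both genotypes should have few or no vacuoles at 3 days. By 30 days, controls should show a small age-related increase, while Appl^(d) brains should contain clearly more. The supporting result is this widening difference between genotypes with age, although its size cannot be predicted from the assumption alone.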